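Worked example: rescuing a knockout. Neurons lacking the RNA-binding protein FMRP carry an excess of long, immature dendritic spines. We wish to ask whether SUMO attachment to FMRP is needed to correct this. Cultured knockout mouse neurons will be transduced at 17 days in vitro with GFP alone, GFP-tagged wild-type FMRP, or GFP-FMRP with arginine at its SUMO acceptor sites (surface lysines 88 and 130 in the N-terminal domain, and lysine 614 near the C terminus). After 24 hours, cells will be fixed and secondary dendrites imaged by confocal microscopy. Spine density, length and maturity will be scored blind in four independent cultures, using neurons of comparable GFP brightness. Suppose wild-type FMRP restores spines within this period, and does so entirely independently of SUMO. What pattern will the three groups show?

If SUMO plays no part in the rescue, losing it costs the mutant nothing, so I need to ask what else distinguishes that protein from wild type. The obvious difference is the three substitutions themselves. Could they weaken RNA binding or folding and mimic a need for SUMO? Arginine keeps the positive charge and is usually well tolerated on a protein's surface. These positions also lie outside KH1, KH2 and the RGG box, the main RNA-binding elements. The N-terminal domain does contact partners, so a subtle effect is possible, but it would have to remove much of the activity of a virally expressed protein to prevent rescue. I think that unlikely.

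Lysines can also carry ubiquitin or acetyl groups, so the mutant might turn over differently. Over only 24 hours, with many other lysines remaining, I would expect little difference in abundance, and choosing neurons of comparable brightness largely matches the two fusions for dose anyway. The tag and the transduction are common to both.

Matching brightness works less well against GFP alone. Free GFP fills spines, whereas GFP-FMRP concentrates in the soma and dendritic granules. If that signal were the only outline, thin spines could be undercounted in both fusion groups, exaggerating their rescue, so an independent cell fill is the better way to trace them. However, the rescue by wild type is given as real here, and the two fusions should share this bias, so it would not open a gap between them.

I expect GFP-only neurons to keep their dense, long, immature spines. Wild-type FMRP should lower spine density, shorten the spines and increase the mature fraction, and the triple arginine mutant should do so to about the same extent. That pattern would indicate that SUMO attachment at these sites is not needed for the rescue.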